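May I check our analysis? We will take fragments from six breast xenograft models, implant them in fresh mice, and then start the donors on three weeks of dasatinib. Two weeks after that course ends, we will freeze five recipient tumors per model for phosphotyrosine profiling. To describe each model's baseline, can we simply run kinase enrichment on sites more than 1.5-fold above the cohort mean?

A baseline collected soon after a long drug course makes me check what was exposed, since clearing a compound does not guarantee that signaling has recovered. Xenografts given weeks of dasatinib can, for reasons still unknown, keep Src family kinases, their substrates and other targets underphosphorylated for one to three weeks. A model with active Src could then look quiet.

That requires the tissue to have met the drug. Your fragments leave the donors before the first dose and grow in undosed hosts, so the date on which the donors finish is irrelevant.

Treat the recipient tumors as untreated. Average the five in each model, divide each site by its cohort mean, and run the enrichment on those above 1.5-fold.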